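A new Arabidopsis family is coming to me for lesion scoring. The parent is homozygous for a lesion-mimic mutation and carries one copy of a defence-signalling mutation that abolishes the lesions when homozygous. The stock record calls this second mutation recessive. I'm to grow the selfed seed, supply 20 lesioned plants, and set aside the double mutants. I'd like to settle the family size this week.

I should induce and genotype a small batch before committing to a family size. The record doesn't tell me what one copy does to these lesions in this background, and a normally recessive mutation can suppress lesions dominantly. If that happens here, sowing for the textbook ratio would leave me with a third of the lesioned plants I expected.

The batch will sit beside single mutants of the same age, under the same light and day length. If they fail to form lesions, I'll fix the induction before interpreting anything.

Then I'll look at the heterozygotes. If they form lesions like the controls, three quarters of the family should too, and about 34 plants will secure my 20. If they stay clean, the fraction is one quarter and I need about 120. If they are intermediate, I'll weight the lesion frequencies for zero, one and two copies by a quarter, a half and a quarter.

Clean plants get a PCR before I call them double mutants. If the number has to be fixed before the batch is scored, I'll ask for 120 plants, with spare seed for poor germination.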